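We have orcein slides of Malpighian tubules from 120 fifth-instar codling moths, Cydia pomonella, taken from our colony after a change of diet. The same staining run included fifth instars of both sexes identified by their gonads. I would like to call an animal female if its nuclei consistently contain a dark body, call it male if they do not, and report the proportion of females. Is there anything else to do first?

Tubule cells copy their chromosomes repeatedly without dividing, and in females the accumulated W chromosomes gather into the dark body you see. Males have no W and form no such body. Absence becomes misleading when the female body dwindles at high ploidy, as it does in fifth instars of Lobesia botrana. Your animals are codling moths, in which it stays large and single even in big nuclei, so your scoring rule is appropriate.

Read the gonad-sexed controls first with their labels covered, as the ordinary check that the stain worked and your colony behaves as expected. Then inspect many nuclei from each of the 120 larvae. Enter a consistent body as female and its absence from well-stained nuclei as male. Divide the number of females by the number scored, attach a binomial confidence interval, and mention any slides too damaged to read.

You have no reason to start again with younger larvae or to rear another batch to pupation. The slides you have can answer the question.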